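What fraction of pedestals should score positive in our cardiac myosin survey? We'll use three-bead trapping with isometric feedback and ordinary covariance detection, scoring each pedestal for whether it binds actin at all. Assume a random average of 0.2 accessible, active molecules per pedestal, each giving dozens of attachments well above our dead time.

Reading binding indirectly can chop up events when the readout flickers. Under feedback, covariance can rise briefly with myosin still bound, which is why lifetime analyses rejoin events across gaps shorter than two windows when motor-bead force stays off baseline.

That does harm when the answer depends on the number, length or force of events. Yours is a yes or no for each pedestal. An interruption during binding cannot occur on an empty pedestal, and an occupied one will still give plenty of detectable events if some are split.

Go ahead with your ordinary detection. Poisson statistics give a positive fraction of 1 − exp(−0.2), so expect about 18%.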